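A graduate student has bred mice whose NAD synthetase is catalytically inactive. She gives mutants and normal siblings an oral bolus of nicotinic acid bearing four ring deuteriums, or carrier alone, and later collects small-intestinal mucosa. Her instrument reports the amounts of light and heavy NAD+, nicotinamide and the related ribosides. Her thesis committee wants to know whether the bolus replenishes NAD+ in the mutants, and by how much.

A quick estimate that equates replenishment with heavy NAD+ could report zero for a substantial gain. It assumes that every added molecule inherits the administered ring.

Suppose the bolus adds an amount G, of which a fraction p is labeled. Relative to carrier controls,

Δheavy = pG and Δlight = (1 − p)G.

With working synthetase, the ring survives and p is high. In mutants, BST1 can instead convert nicotinic acid riboside to nicotinamide riboside by substituting free nicotinamide for its base. Now p reflects the labeling of that nicotinamide, which may be almost nil. Adding the equations eliminates p:

G = Δheavy + Δlight.

She should therefore total M+0 through M+4 per milligram of mucosa, after natural-abundance correction, and report the bolus-minus-carrier difference with a confidence interval for each genotype.

When G is clearly positive, p = Δheavy/G helps identify the route. A value near zero suggests exchange, provided heavy nicotinic acid riboside and light nicotinamide riboside both increase. Otherwise, reduced NAD+ use could explain it. Evidence for this bypass is sparse, so other tissues and smaller doses need their own measurements.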